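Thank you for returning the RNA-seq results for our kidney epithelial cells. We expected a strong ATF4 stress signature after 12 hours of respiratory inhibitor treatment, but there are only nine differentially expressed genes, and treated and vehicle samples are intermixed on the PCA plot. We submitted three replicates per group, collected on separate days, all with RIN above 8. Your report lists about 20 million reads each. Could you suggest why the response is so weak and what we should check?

The likeliest explanations are day-to-day variation hiding the response, or culture conditions that produced little stress. Your RNA quality and depth are adequate, so more sequencing is unlikely to help.

1. Check for a day effect. Colour the PCA by collection day and, if samples group that way, reanalyse with day in the model (~ day + treatment in DESeq2). Plot ASNS, TRIB3, CHAC1, DDIT3 and SLC7A11 within each pair, as ATF4 itself is mainly regulated translationally. Consistent rises indicate a masked response, while one reversed pair suggests a label swap to check against your records.

2. If those genes are flat, look at the medium. Pyruvate supports aspartate and asparagine synthesis during respiratory inhibition and can suppress ATF4 activation. Try pyruvate-free medium with dialysed serum, using subconfluent cells. If the targets are already high in vehicle, feed the cultures before treatment.

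3. Confirm that the inhibitor worked by measuring oxygen consumption at your dose. With some complex I inhibitors, a dose borrowed from another line can be far too low, particularly if it comes from human cells and yours are mouse. If inhibition is incomplete, make fresh stock and titrate to the lowest dose that abolishes maximal (FCCP-stimulated) respiration.

4. Consider timing, since 12 hours could miss a transient or late response.

Before sequencing again, run qPCR for three of these targets at 4, 8, 12 and 24 hours, with and without pyruvate. Include 100 nM thapsigargin for six hours to show that the cells can respond, then submit at least four paired replicates of the best condition.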